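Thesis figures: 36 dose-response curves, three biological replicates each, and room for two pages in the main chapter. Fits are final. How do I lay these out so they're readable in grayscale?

I'd use small multiples, with 18 panels per page in three columns and six rows, and one curve per panel. With normal thesis margins, each panel gets roughly 50 by 33 mm, leaving space for a caption, and nothing depends on color.

1. Order the panels by the comparison you discuss, such as compound class, then by potency. Use facing pages if the thesis is printed double-sided.
2. Keep the response axis identical throughout, wide enough to include points beyond 0 and 100%. Share the log concentration range too where possible, with tick labels only on the left column and bottom row.
3. Draw the fit as a black line of about 1 pt. Show the biological replicates as open circles, triangles and squares in dark gray, each averaged over its technical replicates. If that's crowded, use the mean and SD.
4. Put the name and IC50 with its confidence interval in a consistent position, in type no smaller than 8 pt. For curves that never reach 50%, give the value as greater than the top dose.
5. Drop the gridlines, keeping only a faint dotted line at 50%. If there's a reference compound, repeat its fit as a gray dashed line in every panel.
6. State the normalization, model, symbols and n in the caption, and move Hill slopes and individual replicate fits to an appendix.

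If the 36 are really related sets, such as 12 compounds against three strains, overlay each set instead. That gives six larger panels per page, with solid, dashed and dotted lines separating the curves. If the main message is potency ranking, use one page for a dot plot of all the IC50s on a log axis and the other for representative curves, with the full grid in the appendix.

Build it at final size, export as a vector PDF, and print one page in grayscale before formatting the rest, since pale grays often vanish on paper.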